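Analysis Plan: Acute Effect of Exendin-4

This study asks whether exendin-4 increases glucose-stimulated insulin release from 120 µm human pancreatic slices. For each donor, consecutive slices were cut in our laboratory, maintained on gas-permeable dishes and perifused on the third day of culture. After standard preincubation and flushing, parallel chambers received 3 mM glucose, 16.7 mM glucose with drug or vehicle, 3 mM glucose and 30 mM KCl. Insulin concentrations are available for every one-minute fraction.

The vehicle chambers will serve as the reference. A reference can understate donor function when slices are tested on the day they are cut, and probably on the day a shipment arrives, because handling briefly dampens the glucose response. Such slices need about a day in well-oxygenated culture first. Ours were on their third day on gas-permeable dishes and had never left the laboratory, so that concern does not apply. We will use the ordinary paired analysis with no adjustment for handling.

1. We will check assay standards and controls, and remeasure at a suitable dilution any fraction that exceeds the calibration range.
2. We will align each trace with the solution changes, allowing for the delay in the tubing. With treatment labels hidden, we will confirm a stable basal period and a clear KCl response. We will then confirm that vehicle chambers responded to glucose, without requiring a biphasic shape. All exclusions will be reported.
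3. For each chamber, we will average insulin over the initial 3 mM glucose period and divide every fraction by that average to obtain the stimulation index.
4. We will integrate the index over the 16.7 mM glucose period by the trapezoidal rule, using an identical window for drug and vehicle.
5. We will average replicate chambers and calculate the logarithm of the drug area divided by the vehicle area for each donor. The donor is the unit of analysis, since chambers from one pancreas are not independent and donors differ widely.
6. We will calculate the mean log ratio and its 95% confidence interval from the t distribution, then convert both back to fold changes. Individual donor ratios will be plotted alongside.
7. We will repeat the comparison with absolute secretion to check that unequal basal leakage has not produced a difference in the index.

A ratio above one, with an interval excluding one, will be read as enhancement of secretion by exendin-4 in cultured slices.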